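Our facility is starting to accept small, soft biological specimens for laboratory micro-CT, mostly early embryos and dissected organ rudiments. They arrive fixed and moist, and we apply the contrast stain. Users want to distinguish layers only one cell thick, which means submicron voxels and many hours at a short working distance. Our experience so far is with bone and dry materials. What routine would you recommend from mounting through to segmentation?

Most people would begin by clamping the sample firmly, waiting for its temperature to stabilise, and removing residual drift computationally. With delicate tissue, that leaves a problem untouched. The specimen receives radiant heat for as long as it sits near the source, and thin membranes can lose contrast, blur or collapse. Registration cannot repair those changes, so make reflective Mylar shielding part of your routine.

First, ask whether the user needs true dimensions. If so, obtain confocal images before staining, since CT preparation can shrink specimens and close their lumens.

Next, immerse the stained sample in cocoa butter that has only just melted, using a plastic straw around 4 mm wide. Leave it to solidify into a gentle support that also prevents drying.

Now surround the straw with a few snug layers of Mylar at the height of the sample. The film deflects heat and is nearly transparent to X-rays. Anchor it outside the scanned area and watch one complete rotation for collisions.

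Once the assembly has equilibrated, compare two views from an identical angle taken several minutes apart. Answer any continuing motion with additional layers or more space between source and sample. Use roughly 0.5–0.6 μm for an organ, and either 1.5 μm or stitched fields for an entire early embryo.

For segmentation, expect a flat background and start with intensity alone. Crystalline as it is, cocoa butter looks uniform at these voxel sizes, although strongly phase-sensitive imaging may behave differently. Correct only the voids or mottling that you actually find.

Finally, confirm that thin layers are crisp and unbroken, match them to histology, and check lumen shapes against the optical data.

The shielding advice rests on limited qualitative evidence. Assess it with an expendable specimen, doing the shielded scan before the unshielded one so that lingering damage does not confuse the comparison.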